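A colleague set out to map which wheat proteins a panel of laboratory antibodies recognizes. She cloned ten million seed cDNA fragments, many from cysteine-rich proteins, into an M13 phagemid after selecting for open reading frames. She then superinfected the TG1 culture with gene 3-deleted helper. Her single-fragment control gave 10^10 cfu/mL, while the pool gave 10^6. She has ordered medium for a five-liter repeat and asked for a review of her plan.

A pooled titer need not be the sum of independent producers, because released phagemids can enter neighboring cells through F pili. Harmful fragments might thereby depress the whole culture, however large it is.

She should first rescue an equal mixture of control and library cells. A yield far below half the control's indicates suppression.

She should then try production without pili. This means purifying plasmids from the library grown without helper, and electroporating them into F-negative DH5alpha previously transformed with the helper genome. Thirty million transformants retain about 95% of ten million equally abundant clones, although uneven cDNA pools need more. After recovery, the cells grow overnight at 32°C, without baffles, in 50 µg/mL ampicillin and 70 µg/mL kanamycin. She should aim for at least 10^10 cfu/mL. TG1 remains the strain for titering and recovering selected phagemids, whose DNA returns to the helper-carrying cells each round.

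The mechanism is unproven, and applying it to cDNA is an extrapolation. She should compare yields at small scale and sequence before and after packaging.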